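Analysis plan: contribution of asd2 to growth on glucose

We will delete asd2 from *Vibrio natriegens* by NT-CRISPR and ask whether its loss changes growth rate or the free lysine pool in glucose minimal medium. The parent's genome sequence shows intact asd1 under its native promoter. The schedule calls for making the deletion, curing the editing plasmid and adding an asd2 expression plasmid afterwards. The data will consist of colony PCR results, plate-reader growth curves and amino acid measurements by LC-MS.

The construction order would need to change if this edit abolished diaminopimelate (DAP) synthesis. Feeding DAP seems not to rescue *V. natriegens*, so the last gene for a step should be removed only after a complementing copy is installed. Here asd1 remains, and it supports growth by itself. We will therefore make the deletion without supplements and complement later, as scheduled.

1. We will recover edited colonies on ordinary salt-supplemented medium. Deletions will be identified by PCR from outside the homology arms and confirmed by sequencing. No DAP requirement is expected, so none will be used for screening.
2. We will cure the editing plasmid and keep three independently derived clones, confirming that asd1 is unchanged in each. Independent clones help to expose effects of unintended mutations.
3. Each clone will then receive either the asd2 plasmid or the empty vector. The parent will also receive the empty vector, so that plasmid carriage is matched in the complementation comparison.
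4. All strains will be grown in the same glucose medium on three separate days, with randomized well positions and medium blanks.
5. Growth rate will be calculated as the slope of the natural logarithm of blank-corrected optical density against time during exponential growth. Replicate wells will be averaged before strains are compared.
6. Lysine will be sampled at matched optical density in exponential phase, quantified against an isotope-labeled internal standard and normalized to biomass.
7. For both outcomes, we will report the difference between mutant and parent with a 95% confidence interval, treating day as a block and showing each clone separately.

We will attribute a change to asd2 if it appears across the clones and is reversed by the asd2 plasmid but not by the empty vector. Normal growth would indicate that Asd1 suffices under these conditions. It would say nothing about whether a strain lacking both genes could live on DAP.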